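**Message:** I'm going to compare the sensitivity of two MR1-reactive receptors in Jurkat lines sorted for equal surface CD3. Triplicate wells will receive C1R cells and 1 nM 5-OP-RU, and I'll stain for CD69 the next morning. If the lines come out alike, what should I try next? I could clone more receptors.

**Reply:** Many would blame unequal expression for masking a difference, but your sorting covers that. I'd look at the long unobserved stretch after stimulation, since a difference can open and close while nobody is sampling. In mice given a heart-damaging agent, blood markers of injury can rise and be normal again before illness appears, probably because leakage subsides and the markers clear.

Your marker needn't fall to hide something. CD69 builds towards a plateau, letting the weaker receptor catch up overnight, so you could discard a pair that differs about tenfold in early sensitivity.

Before cloning anything, repeat with 100,000 Jurkat and 50,000 C1R cells per well, and stop at four hours. Titrate 5-OP-RU from 0.0001 to 1 nM, and compare the doses giving equal CD69 intensity. Give each line four hours on anti-CD3 too, which should produce matching responses. If the receptors still tie, sample at two hours before calling them equivalent.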